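Granule-filled mast cells accumulate in mouse marrow cultured for weeks with the growth factor IL-3. They bind antibodies indiscriminately, and their dim staining gets them counted as other blood cell types. Leaving the antibodies out cannot reveal this, whereas substituting irrelevant ones can.

Protein melting assays have a related weakness. A compound may slightly stabilize a protein only when one domain is present, suggesting a binding pocket. Detergent at equal concentration can do likewise, probably through weak contacts with hydrophobic patches.

Both methods need a stand-in that keeps the agent's ordinary properties, or those properties will pass for selective action.

**Worked case**

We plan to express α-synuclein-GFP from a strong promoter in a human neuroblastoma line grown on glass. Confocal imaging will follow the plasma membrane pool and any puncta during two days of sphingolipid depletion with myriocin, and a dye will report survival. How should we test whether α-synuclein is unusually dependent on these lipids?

Like antibody stickiness or a compound's greasiness, membrane occupancy is a commonplace property accompanying the interesting one. Untransfected cells and soluble GFP both omit it. Either baseline could turn a general intolerance of membrane cargo into apparent lipid recognition.

In yeast with disrupted sphingolipid synthesis, a plasma membrane anchor is enough to make GFP form puncta and sometimes impair growth, although soluble GFP is unaffected. For human cells this is only a suspicion, to be tested with an inert protein sharing the destination.

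The yeast control ends in the last nine residues of Ras2. Here, use a mammalian Ras membrane-targeting tail, keeping α-synuclein's vector and promoter. Check surface localization, comparable abundance and normal survival without drug. Choose a dose that soluble GFP cells tolerate, then compare drug-induced changes in puncta and survival separately. Pursue as specific only what exceeds the change with anchored GFP.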